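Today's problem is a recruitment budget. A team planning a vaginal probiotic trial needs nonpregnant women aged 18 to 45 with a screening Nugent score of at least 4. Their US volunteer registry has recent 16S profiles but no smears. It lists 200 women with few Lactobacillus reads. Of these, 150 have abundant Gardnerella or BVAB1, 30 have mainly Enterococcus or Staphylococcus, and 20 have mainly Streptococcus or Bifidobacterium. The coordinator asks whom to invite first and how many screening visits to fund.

The budget rests on a prediction of each woman's smear, so let us get that right first. You might count all 200 as likely to qualify, since absent lactobacilli alone earn four points. But Enterococcus- and Staphylococcus-dominated communities most often score 0–3. For those 30 women, the likeliest category is the one that excludes them.

Nugent scoring was not designed for these organisms, and scarce Lactobacillus reads do not reliably raise it. Perhaps enough rods remain visible to lower the score, or perhaps other cells are counted as lactobacilli. Neither explanation has been tested.

Begin by matching the registry's taxon names to VALENCIA's fixed reference centroids, since clusters built from the registry would shift as volunteers joined. For each woman's proportions p and each centroid's proportions q, compute θ = Σpq / (Σp² + Σq² − Σpq). Give her the subtype with the largest value, reviewing poor or nearly tied matches. Preserve the divisions within IV-C, especially C2 for Enterococcus and C4 for Staphylococcus.

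Invite the 150 women with Gardnerella or BVAB1 first, because they will generally score high. Treat the 20 with Streptococcus or Bifidobacterium as uncertain, tracking each subtype separately. Budget for a lower yield from C2 and C4, while remembering that some will qualify.

How much lower? The evidence is too sparse for a precise probability, so offer a range and refine it. At the early visits, pair fresh profiles with blinded smears and tabulate scores by subtype, counting women as well as samples. Reexamine discordant slides for rods and cocci separately. Check the boundaries in any borrowed data, where intermediate may mean 4–7, and let pH play only a supporting role.

Finally, multiply each subtype's planned invitations by its local eligible fraction, and add the products. Fund enough visits for that total to reach the enrollment target.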